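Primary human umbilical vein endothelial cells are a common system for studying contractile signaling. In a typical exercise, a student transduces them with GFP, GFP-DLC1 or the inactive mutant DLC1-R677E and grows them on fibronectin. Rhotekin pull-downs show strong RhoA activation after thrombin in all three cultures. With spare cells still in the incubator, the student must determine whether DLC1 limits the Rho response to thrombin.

A negative verdict would be premature, because DLC1 can silence the basal membrane response without reducing the cellular total. Introduce dT-2xrGBD, which binds endogenous Rho-GTP, into each culture. This sensor relocates rather than brightens, so isolate the basal plane with total internal reflection fluorescence microscopy.

Acquire frames every 10 seconds, from 3 minutes before thrombin until 12 minutes after. Plot F(t)/F0, the background-subtracted footprint intensity over its resting mean. Local inhibition appears as a flat DLC1 curve beside two rising controls. Controls may gain roughly half, but that estimate is thinly supported, so run a pilot.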